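Fat droplets crowd a fly larva's gut six hours after the trafficking protein dynamin is blocked. A day after the block, they are scarce, possibly because fat uptake also fails. Any effect that comes and goes can likewise escape a late inspection.

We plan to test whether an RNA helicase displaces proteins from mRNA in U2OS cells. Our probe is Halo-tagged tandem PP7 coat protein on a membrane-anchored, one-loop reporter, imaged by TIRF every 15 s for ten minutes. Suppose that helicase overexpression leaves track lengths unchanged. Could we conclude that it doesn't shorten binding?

This plan also leaves a long interval in which a difference could appear and vanish.

- Droplet accumulation corresponds to one protein's visit.
- Droplet loss corresponds to its departure.
- The late dissection corresponds to the next frame.

With or without extra helicase, the original protein will usually be gone by that frame. Tracks would largely reflect replacements, so real displacement could be dismissed.

Even undisturbed, PP7 stays about 3.6 s, despite nanomolar affinity, and the loop keeps refilling. Because visits recur, one earlier sample won't suffice. Use about 1 nM ligand and 100 ms exposures every 0.3 s, or faster if visits shorten. Check that dwell barely changes with laser power, then compare on-time distributions with minimal gap bridging.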